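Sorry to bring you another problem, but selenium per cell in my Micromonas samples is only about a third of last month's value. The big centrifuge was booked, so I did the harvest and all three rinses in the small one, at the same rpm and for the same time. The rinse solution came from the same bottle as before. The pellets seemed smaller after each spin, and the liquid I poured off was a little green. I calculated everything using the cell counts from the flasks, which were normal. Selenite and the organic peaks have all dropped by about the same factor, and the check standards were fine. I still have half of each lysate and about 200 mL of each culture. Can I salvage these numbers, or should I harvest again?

I'd harvest again, though the lysates may be partly salvageable. Shrinking pellets and green supernatants mean you were pouring off cells, so the flask counts overestimate what you extracted. The same rpm in a smaller rotor gives less force, and Micromonas is hard to pellet.

1. Match last month's g force, using the big centrifuge or converting with RCF = 1.118 × 10⁻⁵ × radius in cm × rpm².
2. Test a small portion first and count the supernatant. If cells remain, spin longer. If it is green without intact cells, they are breaking, so resuspend more gently.
3. Harvest soon, and count an aliquot of the final washed suspension just before lysis. Use that count in your calculation, and note that the cultures are now older and have had longer exposure.
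4. Measure protein in the saved lysates and divide by protein per cell from a counted sample lysed the same way. This estimates how many cells you actually extracted. Alternatively, compare selenium per milligram of protein with last month's lysate, if any remains.

Your species proportions should still be usable because everything fell together. Label any corrected per-cell values as estimates, and don't simply multiply by three, since that assumes nothing has changed since last month.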